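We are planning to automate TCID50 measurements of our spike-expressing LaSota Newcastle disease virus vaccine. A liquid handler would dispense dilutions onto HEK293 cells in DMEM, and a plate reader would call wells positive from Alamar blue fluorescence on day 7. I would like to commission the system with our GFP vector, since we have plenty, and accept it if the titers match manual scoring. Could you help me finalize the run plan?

Change the cells and medium before you program anything. The spike vector reads lower on HEK293 in DMEM than on Vero in VP-SFM. The GFP vector reads similarly on both, so your commissioning run could pass while the vaccine reads low. Do not count on the plate reader to close that gap. Alamar blue gives titers similar to visual scoring, adding objectivity with no demonstrated gain in sensitivity.

Have the handler seed 15,000 adherent Vero cells per well of a 96-well plate in 100 µL serum-free VP-SFM with 4 mM GlutaMAX. The next day, replace this with 100 µL medium containing 1 µg/mL trypsin and tenfold virus dilutions, leaving some wells uninfected. Incubate at 37 °C in 5% CO2. Score rounding, aggregates and monolayer disruption on days 4 and 7, then take the Alamar blue reading and calculate both titers by Spearman–Kärber.

Commission the system with a stock of the spike vaccine itself. Expect the reader and manual titers to agree within assay variation, a coefficient of variation of about 35%, and accept the automated Vero assay on that agreement.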